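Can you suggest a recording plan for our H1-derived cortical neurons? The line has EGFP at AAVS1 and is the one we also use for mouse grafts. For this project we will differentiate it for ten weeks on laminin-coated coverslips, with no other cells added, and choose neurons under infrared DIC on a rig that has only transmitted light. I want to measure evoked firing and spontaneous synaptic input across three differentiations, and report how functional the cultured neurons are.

Ordinary whole-cell recording will answer this. A sampling problem arises when these cells are grafted into mouse cortex and picked out by fluorescence. There, some human neurons show little or no EGFP, according to histology that was not quantified, so green-cell recordings leave them out. Your coverslips contain only the human line, and you choose cells by transmitted light. A dark neuron is as likely to be patched as a bright one, whatever makes it dark.

1. Take several coverslips from each differentiation at ten weeks. Perfuse them with oxygenated recording solution, keeping the temperature the same across sessions.
2. Visit fields spread over each coverslip and select cells with neuronal shape and intact membranes under DIC.
3. Use pipettes of about 4 to 6 MΩ with a potassium gluconate internal solution. Form a gigaohm seal, break in and allow the cell to settle.
4. Note resting potential, capacitance, input resistance and series resistance. Apply quality limits chosen beforehand, such as excluding recordings in which series resistance changes by more than 20%.
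5. In current clamp, deliver a fixed series of small current steps from a common baseline potential. Measure the current needed for the first spike and the number of spikes at each step.
6. In voltage clamp, hold at −70 mV and collect about five minutes of spontaneous currents. Use the same event detection settings for all cells.
7. Keep technically sound recordings that show no spikes or synaptic events, since those cells are part of the answer.
8. Summarize the cells within each differentiation, and show the three differentiations as your independent replicates.

Go ahead with DIC-guided patching, and report the firing and input rates as properties of the neurons in your ten-week cultures.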